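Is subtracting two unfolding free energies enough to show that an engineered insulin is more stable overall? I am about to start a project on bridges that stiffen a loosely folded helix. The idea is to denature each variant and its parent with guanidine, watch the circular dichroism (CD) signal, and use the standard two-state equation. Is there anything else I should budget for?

Budget for amide hydrogen exchange, because stiffening a loose helix is where that subtraction needs checking. The established example is a diselenide in glargine at 25°C. Its CD gain translates into about five times slower exchange, yet its most protected core amide slows only slightly. That involves CD at pH 4 and exchange at pH 2 to 3, so conditions might contribute. Other candidates are a fit inflated by separate helix unfolding, or partial openings that let amides exchange despite a real gain.

For your own bridges, find out directly. Put variant and parent through both experiments with identical buffer, pH and temperature, and with as little dimer as possible. Get ΔΔG from CD. Get rates for the slowest amides from repeated NMR spectra in D2O, then calculate a second estimate as RT ln(parent rate/variant rate).

Where the estimates overlap within error, stay with CD. Where exchange gives much less, the comparison alone cannot pick a winner, so publish the pair and hold off on claiming a global gain.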